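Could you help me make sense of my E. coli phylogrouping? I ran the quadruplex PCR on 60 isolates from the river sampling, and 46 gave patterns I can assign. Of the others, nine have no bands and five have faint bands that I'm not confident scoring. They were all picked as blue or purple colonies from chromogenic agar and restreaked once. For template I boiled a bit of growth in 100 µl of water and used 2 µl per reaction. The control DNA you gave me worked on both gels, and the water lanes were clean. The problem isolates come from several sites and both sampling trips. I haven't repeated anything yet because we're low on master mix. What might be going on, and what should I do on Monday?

My best bet is the boiled template, especially for the faint bands, because too much growth inhibits PCR. Your control shows that the reagents work, but doesn't test the lysates. Some of the nine blanks may also be other species, since E. coli should almost always give at least one quadruplex band. Check your agar's colour key, as blue or purple means other coliforms on some brands.

On Monday, dilute the problem lysates 1:10 in water after spinning them for two minutes at full speed. Test 2 µl from just two faint and two blank isolates, alongside a previously good lysate and water. That costs six reactions. Also streak all 14 onto nutrient agar or TSA to check purity.

If dilution restores the bands, do the same for the rest. If it doesn't, make fresh lysates on Tuesday using one small colony in 100 µl, boiled for ten minutes and spun. Before using more master mix, test the fresh growth for oxidase and indole. E. coli is oxidase negative and nearly always indole positive, so set aside any that don't fit.

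Anything that looks like E. coli but stays blank deserves MALDI-TOF identification or a column extraction. Leave the faint patterns unscored until repeated, because one missed band can change the phylogroup.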